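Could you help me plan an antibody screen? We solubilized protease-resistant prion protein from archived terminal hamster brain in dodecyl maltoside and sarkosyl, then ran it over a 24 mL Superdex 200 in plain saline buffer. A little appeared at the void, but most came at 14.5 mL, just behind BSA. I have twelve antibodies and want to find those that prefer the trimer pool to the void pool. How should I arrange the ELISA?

Establish that the pools differ in size first. Large prions apparently cling to the resin until the sample's micelles, around 70 kDa, carry them off, so both pools may contain multimers. Those micelles can dominate light scattering too.

1. Sediment the load and both pools through sucrose velocity gradients beside monomer and size standards, including a gradient with detergent. Match sample density to the top layer to prevent reaggregation at an interface. Trimers would remain near the top.
2. Repeat the column with both detergents in the buffer. Movement to about 9–13 mL suggests adsorption.
3. Label pools by volume, and report the sedimentation bound if the methods conflict.

Expect your terminal material to be mostly hundreds of kilodaltons to megadaltons. Small oligomers can predominate early in infection or after in vitro amplification, and findings vary between labs, so test each preparation yourself.

Then compare antibodies at equal prion protein input, using only material whose sizes you have verified. A preference between your present pools would not demonstrate oligomer specificity.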